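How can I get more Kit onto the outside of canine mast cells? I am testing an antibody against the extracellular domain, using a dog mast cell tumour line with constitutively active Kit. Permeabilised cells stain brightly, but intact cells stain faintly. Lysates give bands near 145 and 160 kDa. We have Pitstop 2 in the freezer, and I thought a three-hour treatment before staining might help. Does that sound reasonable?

Best answer: Your staining pattern arises because active Kit is continually taken in through clathrin-coated pits and then broken down only slowly. When those pits are blocked, it appears to enter through lipid rafts instead, acquiring more ubiquitin and being destroyed faster. Three hours of Pitstop 2 could leave you with less antigen and make a good antibody look poor.

Close both entrances at once with 50 µM Pitstop 2 and 1 µg/mL fresh, light-protected filipin, keeping the cells at 37 °C for three hours. Alongside, treat wells with DMSO and with each compound separately.

Stain one set with an established Kit antibody and lyse a matching set. Your 160 kDa band is the mature receptor, so divide its intensity by a loading control such as p85. Test the new antibody once the combination gives a clear surface outline and a ratio close to that of DMSO.

Support for this rescue is limited to qualitative mouse work, and experience varies between labs. Those four wells will tell you whether it applies to your dog cells.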